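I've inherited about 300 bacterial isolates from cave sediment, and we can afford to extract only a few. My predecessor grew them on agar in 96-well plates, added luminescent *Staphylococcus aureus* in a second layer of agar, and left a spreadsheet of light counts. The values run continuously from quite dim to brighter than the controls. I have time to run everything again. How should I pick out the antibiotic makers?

Each of those counts arose by adding up all the light in a well, wherever it came from. In an agar layer, the reporter can die over a producer while a rim survives at the wall, probably beyond the reach of poorly diffusing compounds. Healthy reporter shines 1,000 to 100,000 times above background, so a thin rim makes a producer resemble a mere competitor. Rerun the screen with the reporter in broth, which matters far more than which broth you use.

1. Grow the isolates in triplicate on 100 µL of agar in black plates for seven humid days at 30°C. Keep a reporter-free replica.
2. Dilute overnight reporter 1:100 in LB and grow it at 37°C to an OD600 of 0.4.
3. Adjust it to 5 × 10^7 CFU/mL, dilute 1:100 into nutrient broth, and add 100 µL per well.
4. Include reporter-only wells, reporter-free blanks, known nonproducers and a known hydrophobic-antibiotic producer.
5. Incubate humidified at 30°C, and read after 24 and 48 hours.
6. Call hits only at or below blank mean + 4 × blank SD, where SD is standard deviation. Nonproducers shift the light unpredictably, and a looser cutoff mostly admits fast growers.
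7. Calculate Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean), aiming above 0.5. Image one plate for rims, and distrust inconsistent, borderline hits.
8. Serially dilute the reporter to learn how many live cells can pass as dark. For dim strains, this can exceed 10^7 CFU/mL.
9. Recover hits from the replica and test for inhibition zones. Where none forms, testing extracts in broth helps distinguish competition from poor diffusion. Check acidity too, since agar near pH 3 can extinguish the light.

Expect an unranked shortlist that omits weak producers. The method has had little validation across laboratories, so make sure your known strains sort correctly before paying for extractions.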